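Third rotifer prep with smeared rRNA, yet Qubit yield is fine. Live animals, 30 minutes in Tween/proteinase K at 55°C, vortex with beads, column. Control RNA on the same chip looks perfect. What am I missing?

The 30 minutes at 55°C is the likeliest culprit. Tween doesn't denature RNases, so the dying rotifers' own enzymes can cut the RNA before proteinase K destroys them. Qubit still counts the fragments, and your control clears the chip but says nothing about the extraction.

I'd drop the digestion and do this:

1. Collect the animals on a mesh fine enough to retain them, rinse briefly in clean medium at their usual salinity, and remove nearly all the liquid so it doesn't dilute the lysis buffer.
2. Immediately add 350 to 600 µL of guanidine lysis buffer, such as RLT with 1% β-mercaptoethanol or 40 mM DTT.
3. Bead-beat straight away with 0.5 mm zirconia beads for two 30-second bursts, cooling between them. A vortex may leave animals intact, so check a drop under the microscope.
4. Spin out the debris, add ethanol as the kit directs, and run the column with a DNase step.

To confirm the cause, split one harvest between the old and new methods, and put some control RNA through the column alone. If only the old method smears, you have your answer. If the control also degrades, replace the column reagents and elution water.

If both rotifer preps smear but the control survives, suspect material that was already degraded, such as dead animals or food debris. Use a vigorously growing culture, give it a few hours in clean medium to clear the guts, and take only swimmers. Should that fail, bead-beat directly in TRIzol and put the aqueous phase over a column. If you need proteinase K for yield, use it after homogenizing in guanidine, following the kit's fibrous tissue protocol.

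Judge the new prep by its trace rather than its RIN. Many invertebrates have a hidden break in 28S rRNA, so heating can leave one dominant peak near 18S. A sharp peak on a low baseline is fine, and an unheated aliquot will help you check.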